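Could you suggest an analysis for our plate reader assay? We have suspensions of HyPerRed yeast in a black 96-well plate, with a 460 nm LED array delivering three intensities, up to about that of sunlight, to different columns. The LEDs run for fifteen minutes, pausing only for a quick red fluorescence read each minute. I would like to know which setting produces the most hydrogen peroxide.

Most people would pick the wells that brighten most, but blue light also bleaches HyPerRed. Expect a short plateau, perhaps two minutes, and then a decline that is steepest under the strongest LEDs, even as peroxide rises. That timing is uncertain, so check it on your reader.

Put yeast carrying the peroxide-insensitive C199S variant in every column. Subtract blanks and normalize each well to its pre-light reading. Then divide each sensor value by the mean normalized C199S value for that intensity and minute. Assuming equal bleaching, the highest ratio marks the largest peroxide response.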